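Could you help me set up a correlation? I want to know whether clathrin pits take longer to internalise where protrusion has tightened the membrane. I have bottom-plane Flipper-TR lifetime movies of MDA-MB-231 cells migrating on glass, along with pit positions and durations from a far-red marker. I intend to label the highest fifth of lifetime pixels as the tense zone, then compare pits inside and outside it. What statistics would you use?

Redefine the zone before choosing statistics. Your threshold will tend to select a 1–2 µm ring around the whole cell, including retracting edges. Glass-adhered membrane reads about 0.25 ns lower than free membrane, and the slice catches free membrane at the outline. The ring survives actin arrest, so you could simply be comparing peripheral pits with central ones.

Image shape-matched cells treated with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632, and see where their edge-to-centre profile flattens. Set aside pits closer to the outline than that, or within 2 µm if you cannot match shapes.

Next, split edges into advancing, quiet and retracting at ±0.2 µm/min. For each class, bin lifetime by distance d to at least 10 µm and calculate Δτ(d) = τ_untreated(d) − τ_arrested(d). Protrusive tension is the long, roughly linear decline behind advancing edges.

Finally, relate pit duration to Δτ, comparing advancing and retracting sectors at equal distances and treating cells as replicates. Lipid composition also affects lifetime, so absolute tensions need calibration in your line.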